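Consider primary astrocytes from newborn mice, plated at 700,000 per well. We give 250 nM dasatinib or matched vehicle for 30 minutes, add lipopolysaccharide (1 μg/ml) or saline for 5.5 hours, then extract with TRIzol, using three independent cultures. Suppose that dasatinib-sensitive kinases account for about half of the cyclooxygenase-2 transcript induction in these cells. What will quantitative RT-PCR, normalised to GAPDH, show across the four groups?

My first thought is that dasatinib might lower the signal by harming the cells. But six hours at 250 nM is unlikely to kill many astrocytes, and it is too short for slowed division to change their numbers much. Lost cells would also take their GAPDH with them, so toxicity would have to suppress COX-2 selectively in the survivors. Src inhibition may loosen adhesion, but adding TRIzol directly to the drained well limits losses.

I also wonder whether LPS, by stimulating glycolysis, raises GAPDH. To mimic or erase a halving, GAPDH would need to differ about twofold between the two LPS groups, which is unlikely this early. The solvent, presumably DMSO, can dampen inflammatory responses, but it is matched across groups, as is the disturbance from adding saline or LPS.

I therefore expect low COX-2 with vehicle and saline, a similar or slightly lower level with dasatinib alone, strong induction with LPS, and about half that increase with dasatinib plus LPS. If LPS gave an illustrative 20-fold induction, the four values would be roughly 1, 1, 20 and 10.5. The combined group would cross threshold about one normalised cycle later than LPS alone, remaining well above baseline.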